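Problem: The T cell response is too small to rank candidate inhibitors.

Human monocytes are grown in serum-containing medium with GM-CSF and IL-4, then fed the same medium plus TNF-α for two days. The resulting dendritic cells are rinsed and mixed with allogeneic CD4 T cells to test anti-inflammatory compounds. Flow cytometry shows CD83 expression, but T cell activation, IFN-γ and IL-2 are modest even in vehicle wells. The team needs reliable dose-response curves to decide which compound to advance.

Likely cause: IL-4 was present during TNF-α maturation. This produces weaker stimulators with less CD86 and HLA-DR, and can reduce T cell cytokine output by half or more, narrowing the range available for measuring inhibition. Rinsing just before coculture is too late, and extra replicates will not restore the signal.

Remedy: Prepare new stimulators before ranking anything.

1. Pellet the immature cells, including the nonadherent fraction, and discard their medium.
2. Give them two or three generous washes in unsupplemented RPMI. Merely omitting IL-4 from the feed leaves carryover, and even 1 ng/mL impairs CCR7 induction.
3. Mature them for 48 hours using 20 ng/mL TNF-α and 1000 U/mL GM-CSF in fresh RPMI with 10% serum.
4. Verify CCR7 and CD25 as well as CD83, which can conceal incomplete maturation when used alone.
5. Repeat the compound titrations against new vehicle controls.

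Confirmation: The expected gain is based on one laboratory's cultures and varies by donor. First compare stimulators matured with and without IL-4, keeping the donor pair and cell ratio fixed.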